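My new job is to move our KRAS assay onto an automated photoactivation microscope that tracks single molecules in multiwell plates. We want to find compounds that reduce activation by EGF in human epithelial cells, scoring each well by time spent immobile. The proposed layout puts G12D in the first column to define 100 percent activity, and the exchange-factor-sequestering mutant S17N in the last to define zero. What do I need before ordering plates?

Our zero is a mutant that works by clinging to its activator. In SW48 cells exposed to EGF, it is trapped more than either wild-type or oncogenic KRAS, which seems to reflect its attachment to often-trapped SOS1. If our cells did the same, my scale would run backward. Experience is uneven across labs, so I need a pilot plate.

I will match expression of S17N, wild-type and G12D, starve for 1 hour, and image about 20 cells each before and 3.5 minutes after 10 nM EGF, staggering additions to keep that interval. What counts most is whether S17N's share of time immobile clearly exceeds that of starved wild-type without EGF.

If so, those unstimulated wild-type wells should make an adequate zero. So should starved wild-type kept in 100 nM cetuximab from 12 hours beforehand through imaging. I would then verify the scale with a KRAS-GTP pull-down. I am ordering for the pilot now and leaving the last column unassigned until it is analyzed.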